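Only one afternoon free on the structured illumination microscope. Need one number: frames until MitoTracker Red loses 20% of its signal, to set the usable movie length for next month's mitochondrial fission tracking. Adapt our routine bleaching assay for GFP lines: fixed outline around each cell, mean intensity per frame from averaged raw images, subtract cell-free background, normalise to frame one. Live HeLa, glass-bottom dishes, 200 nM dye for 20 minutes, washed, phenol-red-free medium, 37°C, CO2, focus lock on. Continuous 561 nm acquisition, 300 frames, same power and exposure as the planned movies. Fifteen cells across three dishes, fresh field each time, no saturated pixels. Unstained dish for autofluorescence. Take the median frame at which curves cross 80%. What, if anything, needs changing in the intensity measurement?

If this curve reports usable mitochondrial signal, it should reach 80% when the mitochondria have dimmed by a fifth. Could anything separate those two events? Focus lock covers drift, fresh fields limit prior exposure, and averaging complete sets of raw images removes the illumination pattern without reconstruction scaling. The unstained dish will show whether autofluorescence matters. Mitochondria move and divide, but they stay inside the cell, so the outline copes with that.

But the outline would also keep counting dye that had left the mitochondria, and here MitoTracker differs from GFP. It accumulates because of membrane potential. Even with the thiol-reactive versions, you can't assume it is all covalently anchored after a 20-minute load. It also sensitises mitochondria to light, so continuous 561 nm illumination could depolarise them and release the unbound fraction into the cytosol.

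How would that look? Say bleaching removes 10% of the fluorescence, and a quarter of what remains moves into the cytosol. Your cell mean reads 90%, while the mitochondria hold about 68% and sit against a brighter background. A cell with mild bleaching and no leakage also reads 90%. Washing only removes dye that was outside the cells beforehand, and fifteen cells could all share the same bias. I don't know that leakage will happen at your power, but this measurement can't exclude it, and it would make you choose movies that are too long.

So we need to measure where the dye is, which the same images allow. With bleaching alone, mitochondrial and whole-cell signals should fall roughly together. With release, mitochondrial signal above the neighbouring cytoplasm should fall faster. A fixed mitochondrial mask would mistake movement for fading, so the mask has to follow them, and a fixed brightness threshold would flatter the result by dropping dim ones. None of this costs microscope time.

Keep the acquisition, then, and change the region you measure. Segment the mitochondria in each averaged frame with an adaptive threshold, subtract nearby mitochondria-free cytoplasm from their mean intensity, normalise to frame one, and take the median 80% crossing. If those movies show swelling or widespread fragmentation before that frame, end the usable length there, because light damage could otherwise be counted as fission.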